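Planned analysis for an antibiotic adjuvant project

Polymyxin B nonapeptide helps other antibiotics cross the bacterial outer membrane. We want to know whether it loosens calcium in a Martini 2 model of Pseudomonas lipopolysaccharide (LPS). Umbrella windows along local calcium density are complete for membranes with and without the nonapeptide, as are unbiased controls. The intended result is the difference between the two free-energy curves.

Subtraction alone could give the wrong sign. Calcium-starved Martini 2 headgroups can freeze while appearing converged, and colistin makes this happen at milder depletion. Whether our peptide and lipid behave similarly needs checking.

Each window will first receive equal-duration, time-averaged maps of calcium, core sugars and headgroup water, plus a measurement of phosphate root mean square fluctuation. We will call it frozen if water resolves into spots and fluctuations drop below the peptide-free control. Conclusions will cover only densities where both membranes stay fluid. If stiffening accompanies freezing, we will report them as confounded.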